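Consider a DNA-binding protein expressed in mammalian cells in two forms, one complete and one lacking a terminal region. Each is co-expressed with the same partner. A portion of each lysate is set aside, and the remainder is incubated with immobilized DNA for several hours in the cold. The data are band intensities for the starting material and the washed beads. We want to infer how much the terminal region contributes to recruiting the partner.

The usual estimate is the ratio of bound partner signals, but this confuses recruitment with protein supply. Far from saturation, and with a stable partner, the specific signal is approximately

B = k × T × s × P,

where k is recruitment efficiency, T is starting bait, s is its surviving fraction and P is input partner. Dividing truncated by full-length values gives

B ratio = k ratio × T ratio × s ratio × P ratio.

Inputs reveal T and P, but never s. A truncation degraded during binding is therefore indistinguishable from one with low k. Neither chilling nor ordinary cocktails reliably stop the proteasome, and as s approaches zero, dividing by it merely amplifies noise.

We must instead bring s to one experimentally, by adding 20 µg/mL MG-132 with the cocktail to every lysate and binding buffer. Evidence for this dose is sparse, so measure end/start signals for baits and partner in whole reactions, including beads, with drug or DMSO. Shorten binding if losses remain.

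Next, remove P, which each construct may alter, by calculating bound/input partner and subtracting the partner-only value. At matched bait recovery, the remaining difference reflects k. Because k depends on site configuration, use DNA that supports the complex.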